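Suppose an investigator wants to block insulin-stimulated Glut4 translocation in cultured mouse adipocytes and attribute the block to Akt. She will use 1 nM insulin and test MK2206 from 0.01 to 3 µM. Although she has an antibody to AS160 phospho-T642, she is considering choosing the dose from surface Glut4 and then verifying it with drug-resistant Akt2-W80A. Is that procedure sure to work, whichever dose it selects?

No. The mutant resists MK2206 up to 1 µM, and resistance above that cannot be assumed. In 3T3-L1 adipocytes, 1 µM is workable and the mutant restores translocation, but a failed rescue at 3 µM would be ambiguous.

The procedure is still preferable to dosing by blot. In cultured mouse adipocytes at this insulin concentration, translocation can stop while some T642 phosphorylation persists, for unknown reasons. An investigator who insists on a blank lane may therefore pass over an effective dose and use too much drug. Laboratories differ in whether they see this gap, so she should measure both responses in one titration, subtract their basal values, and compare the fraction of each remaining.

She should select the lowest concentration that brings surface Glut4 to basal, whatever band is left. At that concentration, Akt2-W80A should restore translocation, and without drug it should leave translocation unchanged. If rescue fails, she should check expression and try less inhibitor, attributing the block to Akt only once both controls pass.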